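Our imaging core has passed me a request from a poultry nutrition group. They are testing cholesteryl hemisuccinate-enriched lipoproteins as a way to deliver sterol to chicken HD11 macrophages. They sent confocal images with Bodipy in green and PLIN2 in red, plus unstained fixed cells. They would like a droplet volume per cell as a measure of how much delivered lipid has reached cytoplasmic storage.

The essential step is to look for a lysosomal membrane around each red-ringed deposit. Mouse macrophages given LDL with this additive can display persuasive PLIN2 (ADRP) rings around lipid that otherwise appears endolysosomal. Measuring everything inside red rings might report successful delivery when the cargo is actually stuck.

I need a LAMP-2 antibody validated in chicken, imaged together with the existing two labels. I will also request acetylated LDL cells, confirm that they form droplets, and set my threshold so those droplets have no LAMP-2 ring. In single planes, I will plot intensity across each deposit. Flanking LAMP-2 peaks overrule PLIN2 and mark an endolysosome. I will sum only PLIN2-positive deposits without those peaks as droplets, give that volume as a fraction of each cell's Bodipy volume, and show double-positive and unresolved fractions beside it.

I cannot assume birds match one mouse cell line, especially as results elsewhere are mixed. To check, I will ask for a 96-hour chase in particle-free medium. Droplets should shrink substantially, while trapped cargo should remain.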